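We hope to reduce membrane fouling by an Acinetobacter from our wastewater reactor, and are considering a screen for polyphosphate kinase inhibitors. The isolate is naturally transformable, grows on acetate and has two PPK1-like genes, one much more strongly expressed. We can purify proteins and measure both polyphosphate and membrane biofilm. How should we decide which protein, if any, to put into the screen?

The choice is between related enzymes that presumably do the same chemistry. Rankings by abundance, activity or product yield need not reveal which relative a trait depends on. Your strongly expressed copy could account for most of the polymer and none of the fouling. Testing it alone might make you cancel a worthwhile screen, or screen the wrong protein.

A knockout that drains the product but spares the trait leaves the family in contention. The related A. baumannii shows why: without PPK1B it can have low polyphosphate and ordinary biofilm, and without PPK1A, ordinary polyphosphate and less biofilm. That has no established explanation, and other laboratories' findings are mixed. Only a direct test will tell you about your isolate.

Search by protein similarity for further copies and for PPK2. Knock out each candidate, match passage histories, and run every mutant on membranes regardless of its polyphosphate. Screen the protein whose loss reduces fouling and whose restoration brings it back. If only a combined deletion works, look for compounds that inhibit all the enzymes involved, verifying them against each purified protein.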